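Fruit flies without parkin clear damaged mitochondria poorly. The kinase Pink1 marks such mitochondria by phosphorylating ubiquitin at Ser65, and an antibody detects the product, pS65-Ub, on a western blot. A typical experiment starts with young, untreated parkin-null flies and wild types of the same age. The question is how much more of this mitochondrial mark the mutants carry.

A blot reports only what reaches the gel. Let H be the mark on intact mitochondria, D the mark on damaged ones, and h and d the proportions recovered:

Recovered signal = hH + dD.

The mutant's excess lies mainly in D, on swollen, disrupted muscle mitochondria. Differential centrifugation is designed around healthy organelles. If d is small, most of the excess disappears and the genotypes look alike, as they do in crude mitochondrial fractions. Damaged organelles may pellet with debris or fragment, although neither route is established. They carry little ATP5A, so that marker cannot estimate d.

It follows that membranes must be dissolved before any pellet is discarded:

1. Bead-beat 5–20 whole flies in 180 µL of cold RIPA with protease and phosphatase inhibitors.
2. Leave on ice for 10 minutes.
3. Clear at 21,000 × g for 5 minutes, then respin the supernatant for 10.
4. Blot 30 µg and divide each lane's signal by its total-protein stain.

Include Pink1-null flies to identify nonspecific bands.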